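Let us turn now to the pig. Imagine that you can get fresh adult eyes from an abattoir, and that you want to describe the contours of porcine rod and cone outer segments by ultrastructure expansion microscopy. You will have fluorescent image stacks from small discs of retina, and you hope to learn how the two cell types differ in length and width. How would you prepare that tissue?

In adult dogs, fifteen minutes in 4% paraformaldehyde leaves expanded outer segments wrecked and unevenly swollen. Three hours at 4%, then twenty-four at 2%, all before punching and peeling, preserves them better. That benefit isn't established for pigs, so check. Fix an eyecup briefly and peel several punches. Process half at once, and long-fix the others alongside the remaining eyecup, which you peel afterwards. Expand everything identically and score shape blind. If the immediate punches are intact, stay brief. If only long-fixed tissue is intact, fix long, and finish before you peel.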